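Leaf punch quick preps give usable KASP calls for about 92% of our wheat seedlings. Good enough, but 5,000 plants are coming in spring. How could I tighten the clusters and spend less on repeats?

I'd keep the quick prep and try diluting it further. In wheat, scattered clusters usually reflect uneven DNA input and inhibitor carryover. Take 24 extracts, half of them previous failures, and run them at 1:5, 1:10, 1:20 and 1:40 with two markers. If failures improve with dilution, inhibition is the problem. If they get weaker, you need more DNA or better lysis.

First, though, sort your old failures by plant, marker and well position. Plants that fail across markers point to the prep. Take equal punches from young leaves at the two leaf stage, and spin them down so they are submerged. Failures around plate edges suggest evaporation, so check the sealing. If a few markers cause most no-calls, they may be amplifying homoeologues, and redesigning the common primer to be genome specific is worth doing before spring.

Your cheapest rescue is extra cycling. When clusters are forming but still close together, add three cycles of 94°C for 20 seconds and 57°C for 60 seconds, then reread below 40°C. You can do this up to three or four times, stopping if the no-template controls begin to move. Include both homozygotes, a heterozygote and two blanks for each marker on every plate. Mixed parental DNA will serve as the heterozygote.

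For spring, I'd collect a spare punch into a matching plate and freeze it. Pool the remaining failures onto repeat plates, skipping plants already rejected by another marker. At your present rate you would have about 400 plants to revisit, and halving that is a reasonable target. Use an SDS or CTAB extraction for valuable plants that fail twice, since purifying all 5,000 is unlikely to pay.

If dilution helps but clusters remain loose, try drying the diluted DNA into the assay plates, which evens out final reaction volumes. Confirm your chosen conditions on one full plate, then order enough of one master mix lot for the season.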